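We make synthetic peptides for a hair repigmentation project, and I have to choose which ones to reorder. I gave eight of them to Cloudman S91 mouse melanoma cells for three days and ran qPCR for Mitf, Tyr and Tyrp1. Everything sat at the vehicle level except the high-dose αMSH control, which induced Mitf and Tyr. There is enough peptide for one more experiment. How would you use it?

Most people would raise the peptide concentration first. That may achieve nothing if a peptide strengthens an existing signal. In a follicle, neighbouring keratinocytes provide cues such as αMSH, whereas in your plate only the positive control received one.

Before spending any peptide, titrate αMSH from 0.02 to 20 nM. Take the highest concentration that leaves transcripts, tyrosinase activity and melanin unchanged. About 0.2 nM is the starting guess for B16F10, but support is thin and confined to that line, so let your S91 curve decide.

Then run vehicle, low αMSH, each peptide alone, each peptide with low αMSH, and your positive control, all with matched solvent. Add the treatments together and collect RNA at 72 hours. If material runs short, give the combinations priority.

Calculate 2^(−ΔΔCt) for each combination against low αMSH alone, and test the peptide-by-αMSH interaction by two-way ANOVA on ΔCt. Reorder peptides that work in combination, and check that they raise enzyme activity and pigment dose-dependently under those conditions. Their effect on hair will need separate testing.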